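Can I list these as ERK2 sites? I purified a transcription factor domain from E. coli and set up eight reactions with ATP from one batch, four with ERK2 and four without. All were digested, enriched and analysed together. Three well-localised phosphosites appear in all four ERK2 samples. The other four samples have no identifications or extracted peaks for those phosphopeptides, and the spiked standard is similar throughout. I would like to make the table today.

Yes, go ahead and make the table.

A list like this misleads when the substrate gives phosphosites without any added kinase. That can happen with bacterially expressed protein, possibly through host phosphorylation, contaminating kinases or carryover. Such sites appear intermittently, so having no control, or only one, leaves their origin open. Laboratories differ in how much of this they see, which is why each preparation should be checked.

Your four reactions without ERK2 are that check. They came from the same batch, contained ATP and went through the same processing, yet they have no peaks for these peptides. The standard shows that enrichment and measurement worked in those samples. You have no background to subtract and no reason to repeat the experiment.

Read the results in the usual way. List each residue with its peptide and localisation score, and note that it was detected in four of four reactions with ERK2 and none without. You can assign all three directly to your ERK2 preparation, as sites phosphorylated in vitro.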